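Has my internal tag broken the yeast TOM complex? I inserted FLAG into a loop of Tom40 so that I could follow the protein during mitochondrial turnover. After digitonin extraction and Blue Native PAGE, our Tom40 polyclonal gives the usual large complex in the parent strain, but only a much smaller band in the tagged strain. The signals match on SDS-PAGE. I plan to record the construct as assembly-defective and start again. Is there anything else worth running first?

Yes, probe for FLAG as well and measure channel function. So far, you know only that one antibody did not detect the complex. Even a polyclonal can show a small species and miss the large one, because the insertion may damage dominant epitopes, partner subunits may cover others, or the complex may be scarce. Matching SDS signals exclude none of this.

1. Confirm delivery by fractionation and protease accessibility, using a protected intermembrane space protein to show that the outer membrane is intact. Compare the digitonin supernatant and pellet, since insoluble protein never enters the gel.
2. Load one extract onto duplicate native gels, and probe one blot for Tom40 and the other for FLAG. Include the untagged parent and a functional variant tagged elsewhere. A null would normally be included, but Tom40 is essential.
3. Titrate both antibodies on native blots and take several exposures. You may need far more anti-FLAG than you use after SDS-PAGE.
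4. Test function whatever the blots show, because anti-FLAG can also miss the complex. Assay protein import or complementation, preferably at native expression. In planar bilayers, gather at least 100 insertion events from three or more membranes and look for the wild-type conductance class. Crude fractions require a null control, so use purified material here.
5. If the answers disagree, run a second SDS dimension before probing, or send gel slices for mass spectrometry. These are reasonable checks, though unvalidated for this purpose.

A specific full-size band on either blot establishes that some complex forms, but its intensity will not give the assembled fraction. Function without the band could reflect masking, low abundance, breakup in detergent or an active smaller species. Conductance speaks to assembly only if it depends on oligomer size, and partial defects remain possible.

Call assembly or stability impaired only if both probes find just smaller forms and function changes accordingly. Even then, the effect could be indirect. How often these blots mislead is not established, so check your own construct before discarding it.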